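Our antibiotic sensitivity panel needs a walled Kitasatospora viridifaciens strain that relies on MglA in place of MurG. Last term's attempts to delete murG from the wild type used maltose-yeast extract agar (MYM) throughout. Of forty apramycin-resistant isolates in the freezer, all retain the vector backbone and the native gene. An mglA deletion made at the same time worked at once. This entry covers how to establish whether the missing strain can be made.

1. Do not label murG essential. MYM can support the finished mutant yet fail to recover it, and success with mglA shows only that delivery and recombination work.
2. Conjugate afresh and select at 30°C on L-phase agar (LPMA), with its 20% sucrose, magnesium and horse serum. This change matters most. If mating suffers, use standard mating plates and transfer the cells for selection.
3. Keep every restreak on LPMA until marker-resistant clones have shed the backbone. Returning earlier would put the actual gene loss back on MYM.
4. Require a negative result from sensitive PCR for murG, because resistant cells can carry mixed chromosomes.
5. Bring verified isolates straight back to MYM and inspect their hyphae after a week. Lingering on sucrose can enrich cells that multiply without walls.
6. Challenge them with low-dose penicillin and ampicillin, using tetracycline as the control, since healthy-looking mutants can have vulnerable walls.
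7. Compare independent isolates and run MYM selection in parallel. Recovery rates and the mechanism are unknown, and suppressors have not been ruled out.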